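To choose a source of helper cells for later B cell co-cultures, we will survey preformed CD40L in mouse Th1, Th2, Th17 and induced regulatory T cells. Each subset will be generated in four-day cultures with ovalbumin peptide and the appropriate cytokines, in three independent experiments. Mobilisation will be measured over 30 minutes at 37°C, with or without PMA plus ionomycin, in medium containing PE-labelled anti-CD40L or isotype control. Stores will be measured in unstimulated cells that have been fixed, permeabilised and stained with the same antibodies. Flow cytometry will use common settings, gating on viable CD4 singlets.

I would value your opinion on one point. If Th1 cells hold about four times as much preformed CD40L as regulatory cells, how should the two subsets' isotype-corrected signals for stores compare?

The relevant measurement is the staining of fixed, permeabilised, unstimulated cells. With antibody in excess and the detector in its linear range, PE fluorescence above background is approximately proportional to the amount of accessible CD40L per cell. Using the same antibody and cytometer settings makes the subsets directly comparable, and subtracting each subset's own isotype signal allows for differences in autofluorescence and nonspecific binding.

One might wonder whether regulatory cells could look poorer simply because they respond less well to stimulation or are harder to permeabilise. Responsiveness to PMA and ionomycin cannot affect this comparison, since stores are measured without stimulation. Unequal permeabilisation would require the antibody to reach the storage compartment much less readily in one subset. These are all four-day mouse CD4 T cell blasts with broadly similar membranes, processed in the same way, and routine detergent treatment gives good access to their intracellular vesicles. There is no good reason to expect a difference large enough to distort a fourfold contrast.

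The comparison should use background-subtracted fluorescence intensities on a linear scale, with the ratio calculated within each of the three experiments. Percentages of positive cells would not scale with the amount stored.

The Th1 cells should give an isotype-corrected signal about four times that of the regulatory cells, allowing for ordinary variation between experiments.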